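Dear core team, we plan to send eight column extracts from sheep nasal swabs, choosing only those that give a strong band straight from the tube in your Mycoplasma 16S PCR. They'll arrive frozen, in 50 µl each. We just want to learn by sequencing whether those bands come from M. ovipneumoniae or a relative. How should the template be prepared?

Extracts of messy material can carry substances that slow an enzyme, making amounts read low and weak positives vanish. Blood glutathione can be underestimated in that way, probably through leftover solvent. With sheep nasal swabs, qPCR inhibition can be severe enough that a 1:10 dilution finds several times more positives.

Yours may well be partly inhibited, but that misleads only when someone measures amounts or interprets negatives. You're identifying bands that already amplify strongly, and slower amplification won't turn one species' sequence into another's.

Send the extracts as they are. We'll amplify them neat, purify the products, sequence both strands and compare the reads with reference sequences.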